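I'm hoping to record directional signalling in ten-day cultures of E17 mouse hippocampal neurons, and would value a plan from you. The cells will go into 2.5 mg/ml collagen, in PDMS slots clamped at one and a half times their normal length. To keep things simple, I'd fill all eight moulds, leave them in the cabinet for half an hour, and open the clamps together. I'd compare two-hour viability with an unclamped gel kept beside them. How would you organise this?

Give each mould its own timer, and open its clamp about five minutes after filling. Your half-hour wait would cost you most of the neurons by day 3, well before recording, while the two-hour stain would look reassuring. It would also leave crumpled fibrils. Opening while the collagen is partly fluid lines up the fibrils and neurites and spares the cells.

Stagger the filling so that no mould has to queue. Move each opened mould to 37 °C for 30 minutes, then add medium.

Include labelled collagen in the first one, and look just before opening and after it sets. You want short fibrils at the first look. If there are none, you are early, and if long ones later buckle, you are late. Should the time need changing, try the earliest that gives good alignment first.

Limit your unclamped control to five minutes in the cabinet as well. We don't yet know whether the recoil or the waiting kills the neurons, so a control left for half an hour might also die and make your gels seem normal.

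Reserve gels for live/dead and metabolic assays on day 3, and commit to recording on those results.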